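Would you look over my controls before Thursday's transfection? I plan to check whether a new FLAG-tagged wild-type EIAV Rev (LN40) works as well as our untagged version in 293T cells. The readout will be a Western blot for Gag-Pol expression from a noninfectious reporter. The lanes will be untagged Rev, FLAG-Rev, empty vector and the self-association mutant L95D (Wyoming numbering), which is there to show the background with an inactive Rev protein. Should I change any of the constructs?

Keep unmodified L95D as your inactive control. It does not support Gag-Pol expression, which is all you need from that lane.

L95D causes trouble when its failure is taken as evidence that a transcript requires multimerization. In human lines it also loses nuclear localization, so that question needs a mutant that reaches the nucleus. Your question is whether a tag impairs wild-type Rev, and the reason your negative control is inactive does not affect the answer.

Give every well the same amount of reporter and the same total DNA. Use a few matched doses of tagged and untagged Rev, so that saturation doesn't hide a difference, and run L95D at the highest dose. Harvest everything together, then probe for the reporter product, Rev and a loading control, keeping exposures in the linear range. Expect the L95D lane to resemble empty vector.

Go ahead with your four conditions on Thursday. If FLAG-Rev matches untagged Rev at comparable Rev levels, adopt it. If it is clearly weaker, move the tag to the other end.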